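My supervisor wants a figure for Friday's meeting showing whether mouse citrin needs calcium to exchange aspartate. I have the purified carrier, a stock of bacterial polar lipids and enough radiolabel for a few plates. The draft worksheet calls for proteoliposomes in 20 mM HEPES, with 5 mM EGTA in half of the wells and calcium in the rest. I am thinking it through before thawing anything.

Those EGTA wells worry me. With neither salt nor divalent ions, my negatively charged liposomes might stop accumulating label, and calcium would appear essential simply by rescuing them. I will make and wash the vesicles with magnesium, then give every well about 1.5 mM free Mg²⁺, correcting for what EGTA binds. I also need the sensorless transport domain on the plate. If it responds like the whole protein, I cannot credit the sensor. Destabilisation is only the likely explanation, so I would measure leakage before putting that on a slide.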